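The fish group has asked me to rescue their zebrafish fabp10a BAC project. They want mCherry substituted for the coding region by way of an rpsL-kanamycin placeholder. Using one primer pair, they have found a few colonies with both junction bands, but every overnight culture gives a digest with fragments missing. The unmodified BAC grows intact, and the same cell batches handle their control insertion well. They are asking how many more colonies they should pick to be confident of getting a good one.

A colony count reflects both whether recombination happened and whether the product can be maintained in E. coli. That second requirement can depend on which way the placeholder points, despite its having its own promoter and never reaching the finished BAC. I therefore cannot calculate a number to pick from normal recombineering efficiency. The usable fraction for this design could be zero.

With sound controls and repeatedly damaged clones, my next move is to turn the cassette around. I will leave the 50-base homology arms where they are and trade the 24-base cassette-binding ends between the two primers. Then I will screen a 96-well plate with junction primers paired for the new direction and run pulsed-field digests on the positives. After transfer into a fresh streptomycin-resistant host, a clone must keep its pattern and streptomycin sensitivity through regrowth. Only then will I introduce mCherry, facing the same way as fabp10a.

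The only precedent I know is human transthyretin, where the cassette should oppose the gene. Flipping is thus a test here, and next time I will start an unfamiliar locus with both versions.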